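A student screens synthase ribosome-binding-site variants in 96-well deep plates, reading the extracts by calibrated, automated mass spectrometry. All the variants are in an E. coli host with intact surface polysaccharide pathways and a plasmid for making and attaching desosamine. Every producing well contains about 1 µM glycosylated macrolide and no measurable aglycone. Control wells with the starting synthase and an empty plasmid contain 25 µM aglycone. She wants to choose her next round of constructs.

Question 1. Does full conversion show that sugar engineering is pointless?

It does not. The sugar pathway can depress overall polyketide production without any aglycone building up.

Question 2. How should she estimate the opportunity?

She should divide glycoside plus residual aglycone by control aglycone, in molar units. Here, 1/25 suggests roughly 25-fold headroom, without predicting the gain.

Question 3. What should she build?

She should remove the precursor drains rmlC, wecDE and vioAB where present, preserving rmlAB. Tenfold improvement is possible, but evidence across systems is thin, so she should test against the parent in triplicate.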